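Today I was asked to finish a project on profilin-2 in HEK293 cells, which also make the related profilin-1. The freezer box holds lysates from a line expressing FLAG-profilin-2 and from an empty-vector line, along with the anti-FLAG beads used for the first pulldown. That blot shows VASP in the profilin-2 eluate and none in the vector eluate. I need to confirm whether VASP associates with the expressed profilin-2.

Bands like this arise when an antibody holds a protein on beads and its companions survive the washes. What the VASP band means therefore depends on what the antibody holds.

With two related proteins in a lysate, I think about whether both could be captured. That can happen when an antibody raised against one recognizes the folded form of the other, even though it distinguishes them on a Western blot. In that situation I would probe for the relative and repeat the pulldown in bait-knockout lysate.

Here, though, the beads recognize FLAG, and only profilin-2 carries it. The resemblance between the profilins gives this antibody no route to profilin-1. The vector lysate also already presents the same beads with profilin-1 and VASP in the absence of tagged bait. I have no reason to make a knockout, and the ordinary design will do.

1. I will thaw both lysates on ice, clear them by centrifugation and match their total protein concentrations.
2. I will save a small portion of each as input, so I can confirm that both contain similar amounts of VASP.
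3. I will rotate equal amounts of lysate with equal volumes of anti-FLAG beads for about two hours in the cold.
4. I will wash both sets identically in mild lysis buffer and elute with FLAG peptide.
5. I will blot inputs and eluates for FLAG, VASP and an unrelated abundant protein that will reveal carryover.
6. I will repeat the experiment with independently grown cultures.

If VASP consistently accompanies the bait, stays out of the vector eluate and comes without the unrelated protein, I will report that it associates with FLAG-profilin-2 in these cells. That answers the question I was given. It makes no claim that the contact is direct or that profilin-1 cannot also bind VASP.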